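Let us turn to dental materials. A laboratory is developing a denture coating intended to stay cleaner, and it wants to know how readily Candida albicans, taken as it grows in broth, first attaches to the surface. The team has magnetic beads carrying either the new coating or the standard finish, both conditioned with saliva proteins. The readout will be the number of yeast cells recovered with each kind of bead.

Most people would begin by washing the yeast into saline, perhaps avoiding the vortexer to be gentle. But Candida's Als adhesins respond to force. In baker's yeast displaying Als5p, merely pelleting and resuspending once can make binding over one and a half times as high. You could end up judging your coating against stickiness that you created.

So grow the cells in buffered medium and use that culture directly. Determine density on a spare sample, swirl lightly, and slowly deliver one milliliter to each tube. Supply a tenth as many beads as cells, and shake at 170 rpm for a set period of at most ten minutes, since prolonged shaking also activates adhesion. Then collect, rinse gently and count.

Vortexing is known to activate Candida, but the size of any pelleting effect is uncertain. Find out by dividing the binding of cells spun and returned to their own medium by that of unspun cells, using triplicates from two or more cultures. Allow a buffer exchange only if that ratio is acceptably close to one.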